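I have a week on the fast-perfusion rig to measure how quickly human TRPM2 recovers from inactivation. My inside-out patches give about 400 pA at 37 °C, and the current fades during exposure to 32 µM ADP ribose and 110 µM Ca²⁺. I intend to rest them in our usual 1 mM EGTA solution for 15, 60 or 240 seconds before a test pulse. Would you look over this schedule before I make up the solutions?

When Ca²⁺ promotes inactivation, the inactivated channel must bind it more tightly. Human TRPM2 apparently holds it even at the 1 nM left by EGTA, so all three rests will probably show nothing.

Keep your intervals, but rest the patches in 10 mM CDTA to reach a calculated low picomolar level. Omit Mg²⁺, which competes for CDTA, and ADP ribose, which stabilizes the Ca²⁺-bound state. Use few pulses, lasting 1–2 s, and expect incomplete recovery. Support for this is qualitative, so first try EGTA and then CDTA for equal times on one patch.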